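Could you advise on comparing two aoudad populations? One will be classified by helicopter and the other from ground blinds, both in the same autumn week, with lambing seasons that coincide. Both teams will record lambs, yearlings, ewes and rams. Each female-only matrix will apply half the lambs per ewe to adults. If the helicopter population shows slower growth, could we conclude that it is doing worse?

Differences in lamb age often spoil such comparisons, but your matched timing takes care of that.

Your teams will, though, have unequal views of a subtle distinction. Where a poorer view lets more outsiders into the base of a ratio, identical populations yield different rates.

Bighorn yearlings of both sexes are probably often entered as ewes, even on forms with a yearling column. I would suspect that in aoudad too, especially during a brief overflight, so your gap could be observational. See whether each site's yearlings match its previous lambs times survival.

Before interpreting any difference, recalculate both ratios as R = lambs / (ewes + all yearlings). In each matrix, multiply 0.5 × R by adult females plus twice the yearling females, all at the lambs' census. The doubling accounts for yearling males and implies no breeding. If independent data show unequal sexes at either site, use one plus its yearling males per female instead.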